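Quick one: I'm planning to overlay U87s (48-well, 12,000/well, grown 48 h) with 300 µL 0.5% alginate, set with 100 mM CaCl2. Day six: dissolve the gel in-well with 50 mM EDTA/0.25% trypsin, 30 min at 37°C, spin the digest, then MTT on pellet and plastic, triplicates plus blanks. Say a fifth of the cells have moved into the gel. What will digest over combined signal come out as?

It will probably come out close to 100%, far above the true 20%. Thirty minutes in trypsin and 50 mM EDTA at 37°C will detach the U87s on the plastic as well as dissolve the alginate. Both populations will end up in your pellet, leaving the plastic reading near blank. You'd get much the same ratio with no migration at all, and triplicates and blanks won't correct that.

Lift the gel into a separate tube before digesting it, then assay the pellet and the untouched monolayer. Since 0.5% alginate is soft, practise the transfer and include wells stripped just after gelation to measure how many cells come away without migrating.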